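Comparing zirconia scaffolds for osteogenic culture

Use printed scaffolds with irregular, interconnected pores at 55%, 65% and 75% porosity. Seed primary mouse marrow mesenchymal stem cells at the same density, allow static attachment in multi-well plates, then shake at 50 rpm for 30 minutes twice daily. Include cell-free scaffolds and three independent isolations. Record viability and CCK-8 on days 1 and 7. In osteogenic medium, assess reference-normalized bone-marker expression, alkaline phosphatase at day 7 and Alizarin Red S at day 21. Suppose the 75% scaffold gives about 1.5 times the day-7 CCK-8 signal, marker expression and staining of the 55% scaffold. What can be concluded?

Following the cells from the pipette, some lodge in the scaffold and others drain onto the well floor, in proportions that may vary with porosity. To explain your CCK-8 result alone, the 75% scaffold would need to retain about 50% more cells. More open pores can improve penetration but also let more cells through, so that advantage is not a given, and your day-1 reading would reveal it. Move scaffolds to fresh wells for assays so that cells on the plastic are excluded. Seeding differences also cannot directly inflate reference-normalized marker expression, although cell density can influence differentiation.

The signals must then get out of the scaffold. Tighter pores could hold back some CCK-8 product, but it is water-soluble, so mixing before sampling should keep that loss well below the one-third needed. Alizarin Red can remain on the ceramic or in its pores, which your matched cell-free scaffolds account for. The remaining stain reflects total mineral, so it rises with cell number as well as activity per cell.

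You can conclude that the 75% scaffold supports osteogenic culture better than the 55% scaffold under these conditions, with more viable-cell activity, higher bone-marker expression and more total mineral. Describe proliferation as faster if the day-7 to day-1 ratio is also higher. The normalized markers are your evidence for stronger differentiation, since 1.5 times the staining alongside 1.5 times the CCK-8 signal does not establish more mineral per cell.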